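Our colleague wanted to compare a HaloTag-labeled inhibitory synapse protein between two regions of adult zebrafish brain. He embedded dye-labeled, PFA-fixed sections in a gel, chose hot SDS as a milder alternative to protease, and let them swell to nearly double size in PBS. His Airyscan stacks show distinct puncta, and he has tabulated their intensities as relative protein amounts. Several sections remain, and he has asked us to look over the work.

The SDS step is the main concern. The dye's covalent bond to its tag does not ensure that the protein stays anchored during denaturation. His intensities may therefore be low, by an amount these images cannot reveal.

At this modest expansion, he should try omitting softening entirely. A remaining section needs 1 hour in 0.033 mg/ml acryloyl-X in PBS, followed by 30 minutes shaking on ice in PBS-based monomer: 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml APS, 2 mg/ml TEMED and 20 µg/ml 4-hydroxy-TEMPO. He should cure it for 1 hour at 37°C, trim it, and soak it in three changes of pure water lasting 1 hour each. Unsoftened mouse brain settles around twofold this way, so PBS would only reduce resolution.

Reports from different groups disagree, and fish tissue may behave differently. Before continuing, he should check landmark spacing, cracking and background-subtracted fluorescence summed over matched regions before and after expansion. Tougher or heavily fixed tissue may still need softening.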